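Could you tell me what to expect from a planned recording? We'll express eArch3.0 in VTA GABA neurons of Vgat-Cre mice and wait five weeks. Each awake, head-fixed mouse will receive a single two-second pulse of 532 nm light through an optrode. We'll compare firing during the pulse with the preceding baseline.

Whenever something is used to hold a biological process down, I ask how long it must hold, because responses can wear off under sustained or repeated treatment. Your combination of pump and cell type is one where that can happen. Under continuous light, Arch inhibition can subside within a minute, making an important population seem irrelevant. For sessions of up to 30 minutes I'd suggest eNpHR3.0, with a check of persistence, since findings differ among labs.

That problem needs a history of exposure, however, and your cells will have none. Each mouse gets two seconds, once, so you are measuring the initial response itself.

Expect a prompt fall in firing in well-illuminated neurons that express the pump, though not necessarily complete silence. Go ahead with eArch3.0, align spikes to light onset, and make the baseline comparison as planned.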